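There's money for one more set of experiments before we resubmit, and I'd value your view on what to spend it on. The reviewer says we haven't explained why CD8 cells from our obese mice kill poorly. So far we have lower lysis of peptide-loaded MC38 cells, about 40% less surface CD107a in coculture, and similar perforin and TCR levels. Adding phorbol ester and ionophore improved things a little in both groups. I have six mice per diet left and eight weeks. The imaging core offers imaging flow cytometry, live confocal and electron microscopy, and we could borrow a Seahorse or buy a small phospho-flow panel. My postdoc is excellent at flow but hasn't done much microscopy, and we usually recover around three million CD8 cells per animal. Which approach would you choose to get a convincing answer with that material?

I'd spend it on imaging flow cytometry of T cells with their targets, supported by a small conventional flow experiment. Lower CD107a with normal perforin and TCR suggests a fault somewhere between binding the target and releasing granules. Imaging flow tests several of those steps in one sample and suits your postdoc's skills.

First, reanalyse the phorbol ester and ionophore data. Improvement in both groups tells you little, and what matters is whether the gap closed. If it did, suspect proximal signalling. If it persisted, adhesion, granule transport and fusion all remain candidates, because strong degranulation can still need integrin contact when the drugs bypass the TCR. That dependence varies between systems, so check it in your cells as below.

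Use two weeks to optimise on spare ordinary mice, then run three cohorts of two mice per diet, leaving time for analysis. Prepare the cells exactly as for your killing assays. Mix about 1.5 million per mouse 1:1 with dye-labelled MC38s, fixing peptide-loaded samples at 10 and 30 minutes and an unloaded control at 30. Stain for CD8, F-actin, pericentrin and granzyme B. Measure conjugates as a fraction of all T cells, synaptic actin, and the distances of the centrosome and granules from the contact, aiming for a few hundred conjugates per loaded sample. Pipette gently, fix the analysis settings before unblinding, and treat each mouse as one replicate.

Use another million for CD107a with no stimulus, targets, fresh PMA/ionomycin, and both together, adding phospho-ERK at five to ten minutes in separate wells. Run the combination with 10 µg/ml LFA-1 blocker or isotype too, and stain your MC38s for ICAM-1, since other integrins may matter if it's absent. Include CD44, CD62L and PD-1 in the degranulation panel, since a different subset mix could explain everything. Keep the remainder for killing, so that mechanism and phenotype come from the same animals.

Fewer conjugates, or losing only the extra CD107a that targets add to the drugs, would implicate adhesion even with normal polarisation. Poor polarisation with weak ERK would implicate signalling. Normal conjugation and polarisation with low CD107a would suggest docking or fusion, especially if the drugs-only response is reduced and clearly above background in lean controls. Save a fixed pellet for electron microscopy in that last case. I'd buy the full phospho-flow panel instead only if your existing data show the gap clearly closing. Seahorse would use many of your cells without locating the failed step, and live confocal is too much to learn in eight weeks.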